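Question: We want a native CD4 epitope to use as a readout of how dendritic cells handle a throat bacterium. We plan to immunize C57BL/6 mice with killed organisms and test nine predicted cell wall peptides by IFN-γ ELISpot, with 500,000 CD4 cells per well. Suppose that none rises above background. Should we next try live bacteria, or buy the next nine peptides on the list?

Best answer: Both options keep the same arrangement, in which a whole mixture does the priming and a single ingredient has to reveal it. Such screens can overlook real ingredients, probably because the response is parcelled out among so many. Your mixture is the entire bacterium. An epitope recognised by one CD4 cell in 100,000 would yield only five spots, so a blank plate wouldn't show that your predictions were wrong. Live priming can also miss useful epitopes, even one that a tetramer shows to be recognised after colonization, and new peptides would face the same obstacle. The evidence is narrow, and how much sensitivity is lost remains unknown.

Keep your nine and use them as the immunogen, then let the expanded cells tell you what is processed from bacteria. Inject the pool subcutaneously, 100 µg of each with 25 µg LPS in incomplete Freund's adjuvant, with adjuvant-only mice for comparison. Collect CD4 cells on day 12 and plate them with irradiated splenocytes. Give some wells whole killed bacteria, titrated around 10⁸, and others peptide subpools of three. Immunize new mice with promising subpools, narrowing to single peptides. Your readout epitope should beat the controls on both peptide and bacterial recall, after subtraction of no-antigen counts.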